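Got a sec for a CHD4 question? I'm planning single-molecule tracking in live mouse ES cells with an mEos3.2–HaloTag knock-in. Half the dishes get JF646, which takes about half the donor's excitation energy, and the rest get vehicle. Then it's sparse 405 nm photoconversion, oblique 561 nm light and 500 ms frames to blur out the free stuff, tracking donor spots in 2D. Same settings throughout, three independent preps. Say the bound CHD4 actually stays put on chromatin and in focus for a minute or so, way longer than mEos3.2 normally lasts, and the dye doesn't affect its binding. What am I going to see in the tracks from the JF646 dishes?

Since bound CHD4 stays in place much longer than the donor survives, your tracks will mostly end when mEos3.2 bleaches or goes dark. Energy transfer gives the excited donor an extra route back to the ground state. At 50% efficiency, it spends about half as long excited per absorbed photon, which roughly halves both its emission rate and its chance of bleaching through that state. You get a similar total number of photons spread over more frames.

The obvious worry is whether the dimmer spots remain trackable against nuclear background. Halving the signal worsens localisation precision by roughly 1.4-fold when photon noise dominates, and up to twofold when background dominates. For example, 30 nm would become roughly 40 to 60 nm, still small compared with a normal linking radius. You would lose many tracks only if the undyed spots were already near threshold. With stationary molecules, 500 ms exposures, sparse conversion and oblique illumination, that is unlikely, although you may lose the faintest ones.

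The other limit is that protection requires a working acceptor. Unlabelled HaloTags will give ordinary tracks, and if JF646 bleaches first, the donor will jump back to full brightness and its usual bleaching rate. JF646 is considerably more photostable than mEos3.2, so I would expect this to trim the benefit without removing it.

You should see dimmer, essentially stationary donor spots that last longer in the JF646 dishes, with a clear increase in long tracks. Roughly half the brightness per frame and around twice the duration is a reasonable first estimate, with the exact gain depending on labelling, blinking and bleaching pathways. Most tracks will still end well before the full minute, so the extension reflects better donor survival, and the track lengths remain a lower bound on CHD4 residence time.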